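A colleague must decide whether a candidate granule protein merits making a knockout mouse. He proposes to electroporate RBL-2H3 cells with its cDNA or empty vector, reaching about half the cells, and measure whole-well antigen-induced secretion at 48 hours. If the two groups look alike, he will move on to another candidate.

Treat both transfections with 0.6 mg/ml G418 from 24 to 48 hours, then assay equal numbers of living cells. Both plasmids need mammalian neomycin resistance, and he should at least double his input. As drafted, the plan could discard a good candidate, since mixed cultures can conceal real secretion effects. Brief selection yields about nine expressers in ten and can bring those effects out, probably by removing untransfected cells, possibly also by increasing expression per cell. He should use the selected comparison when deciding about the mouse.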